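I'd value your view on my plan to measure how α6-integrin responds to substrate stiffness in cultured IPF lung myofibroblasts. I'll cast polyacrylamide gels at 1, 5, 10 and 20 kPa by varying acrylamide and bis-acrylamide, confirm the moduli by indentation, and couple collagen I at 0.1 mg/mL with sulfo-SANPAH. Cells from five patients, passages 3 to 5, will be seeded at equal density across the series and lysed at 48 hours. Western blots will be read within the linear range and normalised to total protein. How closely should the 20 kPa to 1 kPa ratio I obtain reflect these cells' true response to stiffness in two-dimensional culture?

Let's sketch what changes between 1 and 20 kPa besides the modulus. Adding acrylamide and crosslinker shrinks the pores, which could alter how collagen is anchored or how much attaches. To mislead us, that difference would have to shift α6 abundance by an amount comparable to the effect of a twentyfold stiffness change.

How likely is that? The pores are far too small for cells to enter, polyacrylamide adsorbs very little protein, and we use the same coupling chemistry and an ample collagen concentration throughout. Meanwhile, our range spans the transition from rounded, weakly contractile fibroblasts to spread, strongly contractile ones. We should expect that mechanical effect to dominate modest differences in anchoring.

We might also wonder whether earlier growth on plastic leaves the cells with a memory of stiffness, or whether old integrin lingers on the soft gels. Either could make the response at 48 hours smaller than after prolonged adaptation. But every gel starts with the same cells, and two days allows substantial cytoskeletal adjustment and protein turnover. This defines the time point we are describing without making its ratio wrong.

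With measured moduli, linear blots and total-protein normalisation, we should get a ratio that closely reflects these cells' true response, within ordinary Western blot precision. We can calculate it within each patient and report it as the change in total α6 protein at 48 hours on collagen I-coated gels, with no correction for the material.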